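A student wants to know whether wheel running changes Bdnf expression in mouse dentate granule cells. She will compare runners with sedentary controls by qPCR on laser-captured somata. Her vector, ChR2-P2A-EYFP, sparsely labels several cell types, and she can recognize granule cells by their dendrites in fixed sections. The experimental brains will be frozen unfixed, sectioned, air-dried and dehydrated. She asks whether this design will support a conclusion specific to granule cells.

**1. A P2A sits between ChR2 and EYFP. Why does that matter?**

It makes EYFP a separate, soluble protein. Such reporters survive fixation but vanish when unfixed sections thaw and air-dry, apparently by leakage. Without visible dendrites she could collect mixed cell types, and differences in that mixture could mimic a running effect.

**2. What should she do to make the comparison meaningful?**

She should give both groups a direct multipass transmembrane fusion, such as ChR2-YFP, which outlines dendrites even after ethanol and xylene. She should label about 10% of cells, pilot the whole unfixed procedure, and collect 100–300 somata per sample for low-input amplification. Cell-type markers confirm identity, while reporter mRNA can be roughly tenfold higher than in unlabeled neighbors. Since ChR2 is a working channel, she must also consider whether it affects Bdnf.

**3. Would she need a new vector if only granule cells were labeled?**

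She might not, because somata would suffice. She should first test her current reporter with tissue embedded fresh and sections held frozen until rapid dehydration, handling that can retain EGFP and tdTomato.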